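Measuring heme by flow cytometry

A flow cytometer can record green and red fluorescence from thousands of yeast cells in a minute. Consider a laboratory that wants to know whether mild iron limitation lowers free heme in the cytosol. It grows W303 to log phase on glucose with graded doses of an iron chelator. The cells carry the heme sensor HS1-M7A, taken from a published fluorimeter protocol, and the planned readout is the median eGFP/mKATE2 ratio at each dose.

For this strain, the sensor should be the tighter-binding HS1. The familiar 20-50% occupancy of M7A belongs to S288C derivatives, whose HAP1 gene is partly disabled. W303 has functional Hap1 and much less free heme, although it is not heme-deficient. M7A is therefore usually almost empty before any chelator is added, and counting more cells cannot reveal a fall from the floor. HS1 starts near 70% and has room to drop.

Confirm the HAP1 genotype, then run untreated cells with each sensor. At the same cytometer settings, measure heme-depleted cells for R_empty and permeabilized, hemin-saturated cells for R_full, separately for each sensor in this strain. Convert each median ratio R with the formula occupancy = (R − R_empty)/(R_full − R_empty).

Keep the sensor whose distance from empty most clearly exceeds the variation between replicate cultures. This pilot matters because the W303 figures rest on few cultures, and the advantage of HS1 is inferred from its baseline. Report occupancy at each dose, and assay total heme separately, since the two pools can move in opposite directions.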